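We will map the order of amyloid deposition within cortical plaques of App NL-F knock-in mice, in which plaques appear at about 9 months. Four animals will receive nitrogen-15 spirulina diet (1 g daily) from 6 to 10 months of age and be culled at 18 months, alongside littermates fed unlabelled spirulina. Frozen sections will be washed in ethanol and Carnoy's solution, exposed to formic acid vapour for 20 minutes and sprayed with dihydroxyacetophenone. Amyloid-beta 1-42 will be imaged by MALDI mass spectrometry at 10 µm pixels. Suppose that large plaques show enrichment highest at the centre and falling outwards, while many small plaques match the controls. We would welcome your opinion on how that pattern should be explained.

The labelling period overlaps the onset of deposition, so the earliest amyloid should be rich in nitrogen-15, while peptide made as the label washes out should approach natural abundance. Aggregated amyloid turns over slowly enough to retain that record.

One might ask whether the formic acid and matrix treatments could create the gradient by spreading peptide outwards. However, spreading would move labelled and unlabelled peptide alike. It would lower the signal at the edge without changing its isotope ratio, and any mixing would flatten a real gradient. Pixels of 10 µm are adequate to separate the centre from the margin in plaques several tens of micrometres across, and the littermates provide the baseline.

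The pattern is best explained by sequential deposition. Large plaques began as cores during or shortly after labelling, around 9 to 10 months, and grew outwards by adding progressively less labelled amyloid-beta 1-42. Small plaques with control-level enrichment are, in the main, younger deposits that formed after the label had cleared.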